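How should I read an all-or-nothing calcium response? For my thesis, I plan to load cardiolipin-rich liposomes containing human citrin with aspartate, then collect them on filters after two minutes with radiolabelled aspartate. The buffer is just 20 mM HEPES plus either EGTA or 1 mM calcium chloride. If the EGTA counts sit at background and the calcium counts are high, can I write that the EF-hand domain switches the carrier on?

Calcium is your only divalent cation, and you have anionic vesicles without salt. Under those conditions, chelation can stop citrin exchange, and calcium can restore it even without the EF-hand domain. Magnesium also gives full transport, although why cations are needed is unresolved.

Put matched free magnesium in both buffers, trying 1.5 mM first, and test a domain deletion alongside. If magnesium restores uptake and erases the difference, drop the claim. Otherwise raise magnesium, and write that sentence only if stimulation survives and is absent from a deletion that still transports.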